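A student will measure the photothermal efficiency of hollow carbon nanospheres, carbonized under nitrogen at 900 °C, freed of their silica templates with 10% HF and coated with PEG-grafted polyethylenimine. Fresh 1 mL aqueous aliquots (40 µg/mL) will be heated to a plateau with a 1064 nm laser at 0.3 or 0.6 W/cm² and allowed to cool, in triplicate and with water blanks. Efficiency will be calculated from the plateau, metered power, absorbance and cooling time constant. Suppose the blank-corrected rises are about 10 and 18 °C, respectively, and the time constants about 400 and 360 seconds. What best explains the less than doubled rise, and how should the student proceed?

At the plateau, heat input equals heat loss, so input is proportional to the temperature rise divided by the cooling time constant. Here 10/400 is 0.025 °C/s and 18/360 is 0.050 °C/s. Heat generation has doubled with the power, at roughly 0.10 and 0.21 W for 1 mL of water.

Laser damage would need to cut heat output by about 10% to explain the shortfall, but the cooling data leave no such deficit. Carbon prepared at 900 °C should not bleach or deform under this mild heating. HF removes silica while leaving the carbon absorber intact, and the coating absorbs negligibly at 1064 nm. Its PEG should remain hydrated at these temperatures, making aggregation unlikely.

The water itself absorbs some light, which the blanks address. It also evaporates and convects more when warmer, and an 11% increase in heat-loss coefficient is quite reasonable.

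The smaller rise is therefore best explained by faster heat loss at the higher temperature, with unchanged photothermal efficiency. The student should proceed, calculating each run with its own time constant and matched blank, and keeping the vessel and geometry fixed. The two powers should give essentially the same efficiency.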